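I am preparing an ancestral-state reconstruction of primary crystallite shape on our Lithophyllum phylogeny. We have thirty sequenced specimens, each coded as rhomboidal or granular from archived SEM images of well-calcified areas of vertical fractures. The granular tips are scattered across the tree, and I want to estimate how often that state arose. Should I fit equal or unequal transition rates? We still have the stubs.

Establish which tissue each code came from before fitting either model. Well-calcified areas are probably perithallus, which can look granular in a specimen whose hypothallus has regular rhomboids. Either model would count those sampling differences as evolutionary changes.

1. Add a tissue column to your matrix, and treat untraceable codes as missing.
2. Reimage the stubs in the basal hypothallus, or in secondary hypothallus overgrowing an old conceptacle roof.
3. Between adjacent filaments, code the outermost wall layer from face-on views of several cells. Rhomboids measure roughly 0.3–0.4 µm. Disregard radial rods and the lumen lining.
4. Where hypothallus is absent, inspect epithallial and meristem side walls and keep those scores separate. Irregular grains there mean unknown.
5. Compare rate models using hypothallial codes alone. If all are rhomboidal, you have no origins of granules to count.

The evidence for this tissue effect is narrow, and labs have not found it consistently, so photograph both perithallus and hypothallus on your first few stubs to see whether it applies to your species.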